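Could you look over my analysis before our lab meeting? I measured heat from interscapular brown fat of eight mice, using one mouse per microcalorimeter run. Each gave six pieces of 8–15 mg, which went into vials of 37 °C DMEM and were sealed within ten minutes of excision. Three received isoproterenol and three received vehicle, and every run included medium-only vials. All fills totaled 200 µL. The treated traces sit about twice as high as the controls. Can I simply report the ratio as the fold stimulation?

Basal heat from brown fat is sensitive to cold storage, whereas isoproterenol-stimulated heat is largely spared. When explants spend hours on ice waiting for a shared run, the baseline can drop by about half despite rewarming, which inflates the fold response. That is why tissue facing a long wait belongs in DMEM at 37 °C.

Your pieces went into warm medium and were sealed within ten minutes. They were neither stored nor chilled, so this problem does not arise, and the ordinary ratio is the right thing to report. I would proceed as follows.

1. Leave out roughly the first 45 minutes of each run, while the vials reach thermal equilibrium.
2. Plot cumulative heat, and choose one window that ends before any curve flattens. Apply it to both treatments and all runs.
3. Subtract the mean heat of that run's medium-only vials from the heat of each tissue vial over the window.
4. Divide each corrected value by the mass of the piece in grams. Your equal fill volumes already make oxygen availability comparable.
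5. Average the three vehicle pieces and the three treated pieces separately for each mouse. Pieces from one animal are subsamples, so your sample size is eight.
6. Divide each mouse's treated mean by its vehicle mean.
7. Take the natural logarithms of the eight ratios, and calculate their mean and a 95% confidence interval using the t distribution with seven degrees of freedom. Exponentiate the mean and both limits to obtain the geometric mean fold stimulation and its interval.

On your slide, show absolute basal and stimulated heat per gram as paired points for each mouse, with the ratio beside them. An approximate doubling is reasonable for fresh brown fat, and you can present it as the response to isoproterenol without changing your handling or adding a storage control.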